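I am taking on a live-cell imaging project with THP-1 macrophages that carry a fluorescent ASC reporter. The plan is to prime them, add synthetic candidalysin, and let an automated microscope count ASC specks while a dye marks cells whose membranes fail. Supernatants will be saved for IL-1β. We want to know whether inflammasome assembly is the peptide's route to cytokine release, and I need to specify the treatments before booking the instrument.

Most people would reach for a water stock and film at 10 µM or above. But that preparation contains microparticles, so I could be filming a response to insoluble material. In THP-1 cells its IL-1β release relies on NLRP3, while 1 µM from DMSO, which is about as cytotoxic, bypasses NLRP3. That is known for secreted cytokine, and I can't assume that specks will follow suit.

My starting point will be powder dissolved to 1 mM in neat DMSO (302 µL/mg), used near 1 µM in serum-free medium with 1% DMSO in all wells.

Reports from different labs conflict, so the first session will test our batch. I'll take 200× brightfield images of vehicle and of both preparations at 10 µM. Then I'll film each at 0.1, 1 and 10 µM for three hours, with and without an hour of 2 µM MCC950 first, using nigericin as the inhibitor control.

I'll credit dissolved candidalysin with acting through NLRP3 only if MCC950 reduces IL-1β in the wells that are free of particles.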